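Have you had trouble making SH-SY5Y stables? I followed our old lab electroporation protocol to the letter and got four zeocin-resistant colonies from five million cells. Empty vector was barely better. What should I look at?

SH-SY5Y cells are known for being awkward to clone. With empty vector also failing, your insert is unlikely to be the main problem.

My first suspect is poor survival at low density, because these cells depend on their neighbors. Plate them densely after the pulse, allow 48 to 72 hours before selection, and use 15% serum with 30 to 50% filtered conditioned medium as they thin out. Feed gently, and keep your current dishes, since colonies can take three to four weeks.

Next is the electroporation, as old settings may not suit your cells or machine. Pulse a GFP plasmid and look after 24 to 48 hours. If fewer than about 20% are green or over half are dead, try a small voltage series with low-passage cells, or switch to nucleofection.

Third is too much zeocin. Run a kill curve from about 25 to 400 µg/mL and choose the lowest dose that kills untransfected cells in 10 to 14 days. It acts slowly, so resist raising it early.

Alongside the GFP test, plate 500 unpulsed cells without drug. Good GFP with few colonies there points to density, while good results in both point to selection. If you don't need clones, keep a pool. If the next attempt is still poor, lentivirus is the most dependable fallback, ideally with puromycin selection.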